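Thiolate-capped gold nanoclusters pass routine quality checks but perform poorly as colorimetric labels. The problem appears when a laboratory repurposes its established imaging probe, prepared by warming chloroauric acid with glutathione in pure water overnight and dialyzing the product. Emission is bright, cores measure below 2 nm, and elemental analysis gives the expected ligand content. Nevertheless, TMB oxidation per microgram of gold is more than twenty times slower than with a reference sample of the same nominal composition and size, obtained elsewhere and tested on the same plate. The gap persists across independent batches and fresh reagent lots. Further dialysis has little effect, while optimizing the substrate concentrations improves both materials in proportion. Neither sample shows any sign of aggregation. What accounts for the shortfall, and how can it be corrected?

The likeliest cause is the synthesis pH. Chloroauric acid and glutathione in pure water sit near pH 2, which gives bright emitters but much weaker catalysts than growth in base. Size and ligand content are similar either way, so routine checks miss the difference. The mechanism is uncertain, but may involve gold oxidation state or ligand bonding, which dialysis would not correct.

The correction is to optimize the preparation for activity rather than emission:

- Remake the clusters in base first. Mix 2 mM gold with 3 mM glutathione, add NaOH to about pH 10 (roughly seven equivalents per gold), then heat at 70 °C for 24 hours and purify. Avoid a borohydride synthesis, which tends to give less active clusters.
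- If the gain is small, recheck the pH and screen several NaOH doses, then lower the glutathione to gold ratio from the usual 1.5 toward 1.0 to 1.2. Recheck size, since a plasmon band near 520 nm signals growth into larger particles.
- If activity remains low, try a less densely covering stabilizer, such as albumin or a dendrimer, provided a larger label is acceptable.

The most direct diagnostic is to make alkaline and unadjusted batches side by side and compare initial rates at 652 nm per microgram of gold. Assay both at pH 3 to 4, since activity falls at neutral pH. Purify thoroughly, because residual thiol bleaches oxidized TMB. A much higher rate with unchanged core size supports the pH explanation. XPS can show whether gold(I) character also differs.

The main alternative is that the reference owes its activity to another metal. Check both samples by ICP-MS for platinum, palladium, iron and copper, and assay the reference's ultrafiltrate for dissolved catalysts. Its synthesis protocol is worth requesting too, particularly the pH, reductant and buffer.

If pure gold still falls short, deliberately incorporating platinum may give a stronger label, although glutathione clusters of platinum alone can be weaker than gold. Whichever route is chosen, add a TMB rate measurement against the reference to routine quality control, and repeat it after conjugation.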